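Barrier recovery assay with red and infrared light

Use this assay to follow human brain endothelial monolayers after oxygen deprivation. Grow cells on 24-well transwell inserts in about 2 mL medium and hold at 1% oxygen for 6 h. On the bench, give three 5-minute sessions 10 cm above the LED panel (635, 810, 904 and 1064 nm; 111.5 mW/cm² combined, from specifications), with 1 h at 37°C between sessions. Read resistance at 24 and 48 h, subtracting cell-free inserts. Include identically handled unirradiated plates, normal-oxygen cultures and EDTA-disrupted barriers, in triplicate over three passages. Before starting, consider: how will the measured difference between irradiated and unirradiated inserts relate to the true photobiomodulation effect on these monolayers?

Let's imagine we finish with a convincing resistance difference, every control behaves, and the conclusion is still wrong. What could have slipped through? Blanks account for the membrane and medium, EDTA shows that we can detect a broken barrier, and normal-oxygen cultures show the injury. Unirradiated plates share the cooling, pH drift and reoxygenation on the bench. None of them shares the heat from the panel, so we should size that up.

Each session delivers nominally 33 J/cm². Over a well of about 2 cm², that is roughly 65 J, enough to warm 2 mL by about 8°C if it were all absorbed. But a centimetre of medium absorbs very little red light and only around 5 to 15% at 904 and 1064 nm, and clear plastic adds little. We therefore expect a rise of roughly half a degree, perhaps a degree or so with warm air from the panel. The monolayer is too thin and weakly absorbing to become much hotter than the liquid around it.

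To alter the barrier a day later, we would probably need several degrees of sustained warming or an excursion towards 40°C and beyond. Here, plates leaving the incubator are cooling on the bench, so the light mostly slows that cooling. An hour between sessions prevents heat from accumulating, and any direct effect of temperature on resistance is long gone by 24 hours.

We might also be misled by the specified irradiance, since distance and plastic change what reaches the cells. That affects the dose we report, but it cannot create a difference between the groups.

We should therefore expect the measured difference to be a fair estimate of the photobiomodulation effect at the delivered dose, with heat contributing little. We can run the assay as planned, measuring irradiance at plate height if we want to quote that dose accurately.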